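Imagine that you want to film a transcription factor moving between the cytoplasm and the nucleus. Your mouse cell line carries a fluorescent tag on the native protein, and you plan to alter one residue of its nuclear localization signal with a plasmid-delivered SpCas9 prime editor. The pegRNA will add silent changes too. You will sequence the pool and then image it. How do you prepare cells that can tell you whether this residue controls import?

Every cell you film is the outcome of DNA repair. The editor nicks one strand and writes the change, and the cell may keep it, remove it or leave an indel. Unedited cells dilute your signal. Indels can mislead you, because a small deletion in the localization signal may block import for reasons unrelated to your residue.

To favor the edit, we nick the other strand. A PE3 guide does that on unedited DNA too, which risks more indels. A PE3b guide matches the edited sequence and is designed to act mostly afterward. But it needs a PAM close to the edit, and people normally look only for NGG.

Here is what I want you to remember: look for NAG as well. Although SpCas9 recognizes it weakly, there is at least one site in a mouse cell line where, in a setup like ours, an NAG PE3b guide improves editing by a factor of about 1.4 over no nicking guide. Indels stay well below one percent. We cannot assume that for our gene, so we test it.

First, collect PE3b candidates at both PAMs and screen them with your NGG PE3 guides. Next, transfect the tagged line in triplicate with the NAG guide, the best NGG guide or a non-targeting guide. Hold the editor, pegRNA and total guide steady. Then sequence for the intended edit and indels, using untreated cells to see the noise.

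What if editing is clean but too rare for imaging? Screen dead guides on either strand, about 30 to 60 bases from the pegRNA. Their spacers of 14 to 15 bases are meant to bind without cutting, though they can direct cutting of purified DNA. The best multiply editing by about 1.2 to 2, and each target needs its own screen for this third guide. Check indels again whenever you add one or switch to sustained expression.

Finally, take to the microscope the pool with the most intended edits and acceptable indels, whether or not it received a nicking guide.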